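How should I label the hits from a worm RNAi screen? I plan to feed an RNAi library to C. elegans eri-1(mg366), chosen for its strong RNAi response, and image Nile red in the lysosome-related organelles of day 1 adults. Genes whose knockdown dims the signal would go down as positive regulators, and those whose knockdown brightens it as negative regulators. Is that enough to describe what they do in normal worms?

Not yet. Many eri-1 hits are simply weaker in wild type, but some go the opposite way. For example, daf-9 RNAi brightens eri-1 and dims N2, so your label would depend on the strain.

Run your hits in N2 with four biological replicates. For each strain, calculate log2(knockdown signal / that strain's empty-vector signal), and plot one strain against the other. The replicates need to be tight enough to tell a smaller effect from a change of sign.

Repeat any sign changes with both strains side by side, matched for stage and fed from the same cultures. Include empty vector and pgp-2 RNAi, which should dim the signal, and look for arrested worms or damaged guts. Testing them together matters because the cause is unsettled. Stronger knockdown in eri-1 is only a guess, and differences between runs could also be responsible.

Keep your labels for hits that just weaken, and set aside reversals that vanish as probable run effects. Where healthy worms still disagree, report both directions and let a mutant allele or rescue decide the label.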